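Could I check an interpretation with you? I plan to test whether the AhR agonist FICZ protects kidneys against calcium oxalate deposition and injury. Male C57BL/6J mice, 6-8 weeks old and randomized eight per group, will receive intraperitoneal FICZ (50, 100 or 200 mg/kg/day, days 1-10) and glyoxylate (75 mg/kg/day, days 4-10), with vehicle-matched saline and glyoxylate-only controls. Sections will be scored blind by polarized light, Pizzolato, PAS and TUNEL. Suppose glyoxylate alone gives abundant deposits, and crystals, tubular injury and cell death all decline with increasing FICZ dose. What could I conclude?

If I imagine this result misleading me while both controls behaved, my first suspect is the oxalate load in the treated mice. The glyoxylate-only group shows that induction works, but FICZ starts three days earlier and might alter hepatic conversion to oxalate or its crystallisation in urine. That is plausible, yet preventing deposition is part of the question. Less oxalate production or crystal formation would be a route to protection, so it limits my mechanistic claim without overturning the finding.

A true artefact would require FICZ to stop the glyoxylate from being delivered. These are large doses of a poorly soluble compound, and both agents enter the peritoneum, so I would expect some precipitate. Could it trap the glyoxylate? Roughly, I have 0.2 to 0.7 mmol/kg of FICZ against 1 mmol/kg of glyoxylate, so trapping would need an efficient, nearly stoichiometric reaction. I see no good route to that with a largely undissolved, fused aromatic compound at physiological pH, while glyoxylate is small, soluble and rapidly absorbed. With separate injections, I consider it unlikely.

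I also wonder whether processing could lose crystals or FICZ could distort their scoring. Processing losses should not follow dose, and any birefringent drug deposits would increase the count. Agreement between polarized light and Pizzolato, alongside improved PAS and TUNEL findings, makes a staining explanation remote.

I would conclude that FICZ, started before the challenge, dose-dependently reduces renal calcium oxalate deposition and the accompanying tubular injury and cell death in these male mice. I could not yet say that it clears established deposits, acts through AhR or protects tubules independently of reducing their crystal burden. Urinary and plasma oxalate would help locate the effect, and AhR deletion or antagonism would test receptor dependence, but the preventive conclusion stands as planned.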